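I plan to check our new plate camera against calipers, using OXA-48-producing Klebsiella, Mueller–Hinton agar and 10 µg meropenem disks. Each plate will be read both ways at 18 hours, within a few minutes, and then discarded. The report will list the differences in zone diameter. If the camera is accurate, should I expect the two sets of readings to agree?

Best answer: People usually worry about inoculum density, but both measurements come from one plate, so it affects them equally.

What catches my eye is the single early endpoint, which can make a slow responder pass for a nonresponder. Some cancer lines, for instance, seem untouched by an MTAP enzyme inhibitor on day six and prove sensitive by day twelve. Your isolates could likewise have empty zones overnight and colonies in them by 40 hours, which would mislead a heteroresistance screen.

But you are comparing two measurements of the same circle at the same moment. Nothing that grows tomorrow can change either. Expect agreement within ordinary reading error, measure at 18 hours using the same edge criterion, and discard the plates as planned.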